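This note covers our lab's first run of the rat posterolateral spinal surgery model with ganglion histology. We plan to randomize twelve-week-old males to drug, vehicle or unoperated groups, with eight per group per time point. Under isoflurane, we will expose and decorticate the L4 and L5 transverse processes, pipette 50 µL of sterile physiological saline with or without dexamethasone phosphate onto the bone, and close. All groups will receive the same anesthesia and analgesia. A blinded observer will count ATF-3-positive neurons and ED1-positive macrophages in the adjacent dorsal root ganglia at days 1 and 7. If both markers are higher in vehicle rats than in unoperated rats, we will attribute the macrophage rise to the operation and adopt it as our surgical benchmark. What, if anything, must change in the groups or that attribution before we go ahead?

My vehicle rats will differ from unoperated rats in two ways, the operation and the saline, so I first need to ask whether the saline could raise these markers by itself.

Physiological saline is approximately isotonic, which removes osmotic injury as a plausible cause. It can be mildly acidic, but it is unbuffered, and blood on decorticated bone should neutralize 50 µL almost immediately. That volume will also warm quickly. Could it compress a ganglion? I would worry about an injection into the foramen, but this is pipetted onto bone in an open wound, with no needle near the nerve and no confined space. It is sterile, given once and readily absorbed, so I see no credible route to a macrophage response that rivals that of the surgery.

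Isoflurane and analgesics can alter inflammation, but every group receives the same regimen. Dexamethasone could act systemically as well as locally, but neither group in this comparison gets it. Randomization and blinded counting address allocation and observer bias.

Next I wonder about the exposure itself. Incision and muscle retraction can injure dorsal ramus fibers whose cell bodies lie in these ganglia, and decortication could add heat or vibration. Any of these might induce ATF-3 and a macrophage response, but all belong to the operation. I would need an exposure-only sham to blame decortication specifically, and that is not the claim.

ED1 labels a lysosomal protein that increases with activation, so higher counts could reflect resident macrophages becoming more visible as well as new cells arriving. Either would still be a response to surgery. Nor does the attribution require that the ATF-3-positive neurons caused it. The macrophage rise may be small at day 1, but day 7 covers that lag, and each time point has its own controls.

I would go ahead with the groups and the attribution unchanged. I expect ATF-3 to rise early and ED1 to be clearer at day 7. I am unsure how large the effects will be in a first run, but if both exceed unoperated levels, I would confidently adopt the macrophage rise as the surgical benchmark.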